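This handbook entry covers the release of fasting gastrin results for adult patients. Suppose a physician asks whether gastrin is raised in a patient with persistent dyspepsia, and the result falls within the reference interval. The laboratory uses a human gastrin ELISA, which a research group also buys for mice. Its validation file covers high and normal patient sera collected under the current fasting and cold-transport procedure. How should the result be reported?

A normal reading is informative only if the assay can recognise high gastrin in comparable samples. One human kit reportedly cannot in mice, so mouse work resting on prior use needs known high-gastrin animals and controls. Our patient validation already supplies the corresponding evidence.

1. Confirm fasting and cold transport, because the validation applies to those conditions.
2. Confirm that routine quality controls passed, because they show that this run performed properly.
3. Release the result as within the reference interval, without ordering a second assay.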